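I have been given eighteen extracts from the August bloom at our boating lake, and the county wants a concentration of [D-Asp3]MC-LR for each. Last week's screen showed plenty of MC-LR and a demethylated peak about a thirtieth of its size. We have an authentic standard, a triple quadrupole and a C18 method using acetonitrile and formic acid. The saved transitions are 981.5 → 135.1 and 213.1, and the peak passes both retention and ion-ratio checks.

Those passes don't establish that the peak is one compound. MC-LR can bring along dmAdda isomers, which lack an Adda backbone methyl, coelute with my analyte and give both saved fragments. With my target near 3% of MC-LR, an interferent at just 1% would add about a third, assuming equal response.

I need fragments that show where the methyl is missing. I'll quantify on 981.5 → 539.3 and qualify on 375.2, since only D-Asp3 gives both among these isomers. I'll also record the dmAdda counterparts, 553.3 and 361.2, along with 585.3. If those rise together under my peak, it is a mixture.

[Dha7]MC-LR also gives 539.3, so I must confirm separation from it, using MC-LR as its approximate retention marker. The selective ions are weaker and need their own quantitation limits.

Nobody knows how abundant dmAdda variants usually are, so I'll check in the lake extracts, calibrating each ion separately. Results from 539.3 and 375.2 should agree, and any excess from 135.1 points to hidden isomers. The county gets the 539.3 values.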